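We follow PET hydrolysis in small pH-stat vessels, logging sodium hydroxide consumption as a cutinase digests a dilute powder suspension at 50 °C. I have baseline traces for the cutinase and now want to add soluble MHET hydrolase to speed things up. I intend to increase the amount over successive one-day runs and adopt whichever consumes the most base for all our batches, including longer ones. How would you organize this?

Extend the runs to at least two days, because one day's winner may not suit other batch lengths. The added enzyme can slow the cutinase from the beginning, even in small amounts, while its removal of inhibitory MHET becomes valuable only later. You could see conversion decrease with dose at 24 hours and a mid-range maximum around 48.

With cutinase constant, run MHET hydrolase at 0, 0.17, 0.33, 0.5 and 1 mole per mole of cutinase. Withdraw HPLC aliquots every 12 hours. You need these because splitting dissolved MHET also consumes base, so a vessel making purer terephthalic acid can look faster while dissolving less plastic.

Sum the moles of terephthalic acid, MHET and BHET, allowing for titrant volume and withdrawals. That sum times 192.2 g/mol, over the initial PET mass, is conversion. Plot it relative to the cutinase-only vessel at each time, and note when each mixture climbs above one. Assign each batch length its own dose, which may be zero for short runs.

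Findings vary between groups, so confirm the crossover in new runs, particularly if you raise the solids.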